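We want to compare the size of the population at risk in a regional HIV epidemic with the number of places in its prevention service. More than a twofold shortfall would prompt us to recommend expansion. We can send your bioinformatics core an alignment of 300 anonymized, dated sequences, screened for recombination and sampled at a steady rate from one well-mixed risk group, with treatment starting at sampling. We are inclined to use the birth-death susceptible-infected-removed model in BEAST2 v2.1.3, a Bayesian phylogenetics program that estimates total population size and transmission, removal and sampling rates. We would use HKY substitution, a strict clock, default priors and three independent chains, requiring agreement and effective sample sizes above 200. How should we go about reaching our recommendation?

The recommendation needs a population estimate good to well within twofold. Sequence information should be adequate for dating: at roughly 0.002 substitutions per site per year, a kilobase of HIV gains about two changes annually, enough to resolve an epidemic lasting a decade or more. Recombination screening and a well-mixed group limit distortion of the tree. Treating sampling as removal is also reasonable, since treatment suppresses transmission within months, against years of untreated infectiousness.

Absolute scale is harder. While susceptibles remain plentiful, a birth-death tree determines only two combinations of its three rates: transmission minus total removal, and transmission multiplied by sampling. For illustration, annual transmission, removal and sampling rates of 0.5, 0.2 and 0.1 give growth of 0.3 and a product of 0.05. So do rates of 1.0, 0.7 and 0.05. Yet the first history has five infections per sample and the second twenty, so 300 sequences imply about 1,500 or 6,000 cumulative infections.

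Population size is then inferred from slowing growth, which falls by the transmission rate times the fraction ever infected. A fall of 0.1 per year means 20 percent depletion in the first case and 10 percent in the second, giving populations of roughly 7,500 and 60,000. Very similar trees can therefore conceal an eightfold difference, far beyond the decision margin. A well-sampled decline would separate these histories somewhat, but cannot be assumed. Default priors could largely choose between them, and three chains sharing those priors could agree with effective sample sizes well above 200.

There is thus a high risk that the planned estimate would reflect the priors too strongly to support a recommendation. Would better priors settle it? They might narrow the interval, but any bias shared by all the fits would remain invisible. Accuracy has to be tested where the true population is known.

The direction of error does not follow from these sums. It took experimental testing of this version to find that, with default priors, it can overestimate population size roughly fivefold despite convergence. The evidence is limited, results differ between laboratories and the cause is unsettled, so this is a risk to test locally. An error that large could make an adequate service appear badly short of places.

Before recommending anything, simulate replicate epidemics with known populations on both sides of twice the service capacity, generate 300 similarly dated sequences from each, and run the identical pipeline. Recommend expansion if it recovers those sizes well enough to separate them and the real estimate clears the threshold by more than the demonstrated error. If recovery fails, let an independent capture-recapture estimate decide. Until then, an apparent shortfall deserves little confidence.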